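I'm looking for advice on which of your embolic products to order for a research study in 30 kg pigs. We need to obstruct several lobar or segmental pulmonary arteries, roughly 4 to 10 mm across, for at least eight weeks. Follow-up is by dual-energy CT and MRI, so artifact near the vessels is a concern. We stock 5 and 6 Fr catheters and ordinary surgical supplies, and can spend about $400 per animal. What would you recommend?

I don't sell products, but for your budget and imaging needs I'd pilot long strands of braided silk suture from your surgical stock. Silk is cheap, thrombogenic, persists beyond eight weeks and contains no metal or iodine. Its drawbacks are local inflammation and less precise placement than a plug.

Seat a long 6 Fr sheath in the target. Cut sterile size 0 silk into 15 cm lengths and flush them in individually and forcefully with a 10 mL saline syringe. Long strands plug large arteries without added clot or beads, probably by tangling, whereas pieces of a few centimeters tend to wash distally and leave the trunk open. Allow 15 to 30 strands for one side, probably fewer for selected branches. Pack until flow stops, then repeat the angiogram after ten minutes and top up. Silk is radiolucent, so follow progress with gentle contrast puffs.

Extensive obstruction can cause fatal right heart failure, so treat one side per session, a week apart, and monitor throughout. Stop if cardiac output falls, mean systemic pressure drops below 60 mmHg or mean pulmonary pressure exceeds 40.

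If silk recanalizes, I'd move to n-butyl cyanoacrylate glue, which is better established in pig pulmonary arteries. Mix it about 1:1 to 1:2 with Lipiodol, flush with 5% dextrose, give roughly 0.2 to 0.5 mL at a time and withdraw promptly. It suits MRI, but retained Lipiodol can streak on CT and appears on iodine maps, so acquire a precontrast scan. Price it first, since clinical glue and Lipiodol can exceed your budget.

Nitinol plugs, oversized by 30 to 50%, are best when you need a precise proximal occlusion and can accept modest local artifact, but several per pig will probably cost too much. I'd skip coils and tantalum-containing liquids because of CT artifact, and gelatin sponge or plain autologous clot because they tend to clear.

Try two pigs first, with the material covered by your animal protocol. Silk occlusion should hold for a month, but eight weeks is less certain. Check angiograms at two and eight weeks, run your actual CT and MRI sequences, and examine the vessel walls to see whether the inflammation would interfere with your endpoints.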